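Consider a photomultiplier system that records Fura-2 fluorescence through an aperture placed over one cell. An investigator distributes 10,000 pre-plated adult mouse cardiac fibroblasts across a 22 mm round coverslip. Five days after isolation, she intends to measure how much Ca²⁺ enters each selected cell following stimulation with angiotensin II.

Spreading cells keeps neighbors outside the aperture, but sparse fibroblasts become myofibroblast-like, with weaker release and often undetectable entry. Cells settle beneath their liquid, so N cells wetting diameter d have density 4N/(πd²), here about 26 cells/mm². Exceeding 300 requires d < √(4N/(300π)), or about 6.5 mm. Therefore, seed all 10,000 in a 10 µL drop under 6 mm wide on dry glass, adding medium after one to two humidified hours. Narrow the aperture within one central cell. Because evidence for 300 is limited, confirm entry in controls.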